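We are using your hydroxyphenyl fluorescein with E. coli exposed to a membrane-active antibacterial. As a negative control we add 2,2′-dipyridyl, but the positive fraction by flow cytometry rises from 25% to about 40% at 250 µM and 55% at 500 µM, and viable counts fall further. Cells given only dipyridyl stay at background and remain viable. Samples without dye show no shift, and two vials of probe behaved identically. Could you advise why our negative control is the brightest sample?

The most likely reason is that dipyridyl is interacting with your antibacterial. Even when harmless alone, it can increase the HPF signal, DNA damage and killing caused by a membrane-active compound. It protects against other such compounds, so each needs checking in co-treated cells. Your falling viable counts indicate a real biological interaction, and your controls argue against autofluorescence or a faulty vial. Dipyridyl therefore isn't a valid negative control with this compound, and its failure to rescue leaves the role of radicals unresolved.

There are three possible causes worth separating, in this order:

- Iron withdrawal may sensitise the cells, perhaps because the compound already leaves iron unavailable but still reactive, though this is untested. Premix dipyridyl with ferrous sulfate at three to one. Loss of the enhancement points to chelation, but judge this by colony counts, since the red complex can interfere with fluorescence.
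- Dipyridyl or its solvent may add to the membrane damage. If you dose from one stock, the solvent doubles with the concentration, so equalise it across tubes. Then try 4,4′-dipyridyl, which cannot chelate. Similar enhancement would indicate an effect independent of chelation.
- Less likely, dipyridyl may form redox-active complexes with trace copper. Suppression by the copper chelator bathocuproine disulfonate would support this.

The quickest first check is to add propidium iodide, with single-stain compensation controls, and titrate the antibacterial alone to the same kill as the combination. If HPF positivity is similar at matched killing and lies mainly in permeable cells, the signal is probably tracking damage. Include heat-killed or ethanol-killed cells with HPF to see what permeability alone contributes, and compare median fluorescence, since a modest shift across a gate can greatly change the positive fraction.

For a replacement control, we suggest comparing HPF and killing with and without oxygen, using no chelator, anaerobic starter cultures and oxygen-purged medium. Undiminished killing means reactive oxygen is not required, although it may contribute in air. You can also try 100 mM thiourea or deferoxamine at around 1 mM, tested against 1 to 2 mM hydrogen peroxide and checked for effects on viability, but either must also lower the signal with your compound present. Until a control suppresses the signal, please describe it as HPF fluorescence without attributing it to hydroxyl radicals.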